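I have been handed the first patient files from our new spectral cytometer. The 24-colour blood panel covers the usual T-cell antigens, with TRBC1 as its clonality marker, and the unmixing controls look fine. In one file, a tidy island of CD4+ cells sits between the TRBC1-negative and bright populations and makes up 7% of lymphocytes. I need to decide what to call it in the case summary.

Ordinarily I would circle that island and call it a small clone, but its uniformity would only reflect where I drew the circle. TRBC1 used alone often creates spurious dim subsets, even in benign blood, and good unmixing does not rule that out. I need to exclude γδ cells, define the population by other antigens, and restain with TRBC1 and TRBC2 together, collecting at least 200 gated events. More than 85% of either isoform would show restriction. Until then, my summary will say "indeterminate for clonality", since a clone remains possible.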